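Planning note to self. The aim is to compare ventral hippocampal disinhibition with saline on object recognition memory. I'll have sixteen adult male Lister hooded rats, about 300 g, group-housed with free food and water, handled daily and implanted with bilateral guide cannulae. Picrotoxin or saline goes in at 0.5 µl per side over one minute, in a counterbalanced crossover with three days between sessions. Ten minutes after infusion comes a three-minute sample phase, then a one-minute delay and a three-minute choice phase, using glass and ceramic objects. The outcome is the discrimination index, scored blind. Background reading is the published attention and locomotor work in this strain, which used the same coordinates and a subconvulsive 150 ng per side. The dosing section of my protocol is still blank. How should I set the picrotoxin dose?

The obvious choice is 150 ng per side, since the strain and coordinates match. Picrotoxin has a steep dose-response relationship, however, and the ventral hippocampus is seizure-prone, so a modest difference between cohorts could matter.

The volume and infusion rate are conventional and give no reason to expect unusual spread. Testing ends about seventeen minutes after infusion, so fading drug action is no argument for a higher dose. Kindling is also a minor concern, because each rat receives picrotoxin only once in the crossover. Hyperactivity could alter exploration, but the discrimination index partly allows for that, and it does not by itself dictate the dose.

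Feeding is harder to dismiss. Rat attention tasks normally use food rewards and restricted diets, whereas these animals will eat freely. Caloric restriction can raise seizure threshold, so a dose that was subconvulsive in restricted rats may have less margin here. The locomotor work would be reassuring if it used freely fed animals, but that is not stated. Seizures at 150 ng are therefore a risk rather than a prediction. Even subtle ones would harm the animals and could masquerade as a specific memory deficit. Simply halving the dose, though, could produce an uninformative null result, which makes a small pilot worthwhile.

The dose should be set in a few additional cannulated, freely fed rats. Reasonable trial steps are 75, 100 and at most 150 ng per side, in separate animals, advancing only if the previous step is free of seizure signs. Each rat should be watched for about an hour for facial twitching, wet-dog shakes, behavioral arrest or clonus. The protocol should then specify the lowest dose that raises locomotion relative to saline without those signs. Confidence is high that this pilot is justified, although whether feeding actually shifts the threshold here remains uncertain.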